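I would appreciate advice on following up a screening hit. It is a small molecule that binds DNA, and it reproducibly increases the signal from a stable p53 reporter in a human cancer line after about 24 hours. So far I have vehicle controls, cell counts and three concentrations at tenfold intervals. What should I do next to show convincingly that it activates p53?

Most people would run qPCR on a few targets, blot for p53 and compare the hit with doxorubicin. All three can look convincing without answering your question. Intercalators that disrupt nucleosomes, including doxorubicin, can switch on a stable reporter in cells lacking p53. At least one induces native targets without p53 too, despite raising p53 protein when it is present. This rests on few compounds and cell lines, and not every lab finds the same, so check it in your system.

Put your main effort into a matched p53 knockout. Pool several clones and blot them after drug treatment, because untreated cells contain too little p53 to prove its absence. Measure the reporter and target transcripts in both genotypes, and use dominant-negative p53 for independent confirmation.

Next, choose controls that separate the mechanisms. Etoposide damages DNA while leaving nucleosomes intact, so only wild-type cells should light up. Aclarubicin damages chromatin and should activate the reporter in both.

Replace your tenfold dilutions with steps of twofold or less, since a bell-shaped response can peak within a roughly threefold window. Use ethynyl uridine labeling to detect global changes in transcription.

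Express signals per cell, and give each genotype's fold induction (treated divided by vehicle) and absolute increase (treated minus vehicle). The knockout baseline may be hundreds of times lower, so confirm that it clears background and do not equate equal folds with equal output.

If knockout eliminates the response, call it p53-dependent. If some remains, report a p53-independent component, allowing that p53 may add to it in wild-type cells.

In that case, finish by testing chromatin directly, looking for histone loss or a fading micrococcal nuclease ladder. In parallel, measure comet tails, γH2AX and p53 serine 15 phosphorylation, which should change little with chromatin damage alone.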